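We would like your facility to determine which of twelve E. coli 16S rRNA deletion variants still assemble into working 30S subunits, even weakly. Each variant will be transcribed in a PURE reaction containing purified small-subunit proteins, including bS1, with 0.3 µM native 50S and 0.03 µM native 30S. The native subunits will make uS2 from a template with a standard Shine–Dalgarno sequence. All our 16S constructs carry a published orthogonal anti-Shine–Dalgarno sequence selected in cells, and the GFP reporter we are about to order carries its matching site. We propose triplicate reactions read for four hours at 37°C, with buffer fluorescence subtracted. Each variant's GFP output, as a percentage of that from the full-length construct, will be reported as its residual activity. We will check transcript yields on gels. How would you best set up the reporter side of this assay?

A weakly active variant will give only a little GFP, so everything depends on what a completely dead variant would give. Buffer subtraction removes fluorescence from the plate and solution, but leaves any GFP made by other ribosomes in the reaction. Poor transcription could make a good variant look dead, though your gels should catch that. A shortage of uS2 is also a limited worry, since every reaction has the same means of making it.

Those means, however, are fully active native 30S subunits. Will they ignore your reporter? The orthogonal pair was selected in cells, where thousands of messages compete for ribosomes. In your reaction, the only competing message encodes uS2. Shine–Dalgarno pairing also helps initiation without being essential, and bS1 can recruit messages through accessible, AU-rich leaders. I would therefore expect some native translation of the reporter, though results differ between labs, and some detect none. Although 0.03 µM sounds small, assembly from freshly transcribed 16S is inefficient, so native subunits could outnumber your working ones. Any 30S contaminating the 50S preparation would add to them.

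Suppose, for illustration, that native subunits produce 20 units of GFP and your full-length subunits add 80. A dead variant would be reported as 20 percent active, while one with a true activity of 5 percent would read 24. Triplicates could agree closely and the gels look perfect, yet all twelve deletions would appear to be tolerated. Subtracting the right background removes that bias, but a large background still leaves enough noise to hide weak activity.

I cannot tell how large the leak will be, so I would hold the single reporter order and first compare a few leaders carrying the matching site in your complete reaction, choosing the one that best separates full-length 16S from a decoding-inactive version. That inactive control retains the native subunits and imposes a similar demand on transcription and ribosomal proteins. I would then include it in every run, subtract its signal from both variant and full-length values, and call a variant working only when it clearly exceeds that control's scatter.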